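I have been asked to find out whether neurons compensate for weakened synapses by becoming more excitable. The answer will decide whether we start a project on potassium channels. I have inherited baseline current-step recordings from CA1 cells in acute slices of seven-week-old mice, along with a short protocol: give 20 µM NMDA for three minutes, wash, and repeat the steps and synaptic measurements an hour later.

My comparison only makes sense if the cells recover from induction. A plain wash can leave some permanently depolarized, probably because NMDA remains in the slice and keeps its receptors conducting. Keeping those cells would confuse injury with altered excitability, and dropping them might leave me studying only the hardiest neurons.

I will therefore cut the stimulus off with the antagonist APV. A primed line will deliver 100 µM just as NMDA delivery ends and run for five minutes, after which I will resume normal bath solution. Every bath solution will contain 1.3 mM magnesium and 1 mM ascorbate. Synaptic depression should survive this treatment.

Spike threshold can creep upward during an hour of recording anyway, so I need time-matched cells given only the APV step, and I must compare changes between groups. Even recovered cells may fire less during long steps.

These settings are workable, but their protective effect is unquantified. Before recommending any channel experiments, I will tally cells that fail to repolarize and verify that the others hold near their original resting potential.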